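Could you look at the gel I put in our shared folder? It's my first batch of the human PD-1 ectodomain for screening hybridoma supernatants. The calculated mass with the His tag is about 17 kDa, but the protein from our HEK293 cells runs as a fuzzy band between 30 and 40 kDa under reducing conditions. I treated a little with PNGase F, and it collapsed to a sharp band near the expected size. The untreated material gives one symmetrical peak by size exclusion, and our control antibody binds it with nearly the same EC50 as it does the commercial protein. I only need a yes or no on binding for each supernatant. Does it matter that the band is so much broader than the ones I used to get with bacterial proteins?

No, the broad band doesn't matter for your screen. I can't open the gel from here, but what you describe is normal for PD-1 made in HEK293 cells. The ectodomain has four N-linked glycosylation sites, and variation in those sugars makes it run high and fuzzy, whereas your bacterial proteins had none. The collapse with PNGase F confirms that explanation, and the single peak and matching EC50 are good evidence that the protein is well behaved.

Use it untreated. Coat ELISA plates overnight at 1 to 2 micrograms per mL in PBS, block, and add supernatants neat or diluted up to fivefold. Detect with an Fc-specific anti-IgG secondary. Put your control antibody, with its appropriate secondary, and medium-only wells on every plate. About three times background is a reasonable starting cutoff for picking wells to retest.

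If your immunogen also carried a His tag, test the positives against an unrelated His-tagged protein to remove tag binders. If the antibodies eventually need to recognize PD-1 on cells, confirm the keepers by flow cytometry on transfected and untransfected cells, since some ELISA hits only recognize protein altered by sticking to plastic.

Freeze the batch in single-use aliquots at minus 80 degrees Celsius, keeping enough to screen your subclones with the same lot.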